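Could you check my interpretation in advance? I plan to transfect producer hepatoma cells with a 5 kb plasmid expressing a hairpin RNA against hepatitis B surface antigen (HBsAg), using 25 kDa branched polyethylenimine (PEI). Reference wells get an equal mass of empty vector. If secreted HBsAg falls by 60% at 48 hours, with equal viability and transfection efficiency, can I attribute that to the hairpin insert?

Whenever a reagent arrives in a package, I ask whether the package could produce the result, since its effects are easily assigned to the contents. Your numbers resemble a known example. Branched PEI carrying unmodified DNA of 30–40 nucleotides can lower secreted HBsAg by 50–60% with no targeting, while the cells stay healthy and e antigen holds steady. People delivering such oligonucleotides need a non-targeting complex of the same length as their baseline.

That effect requires short DNA in the complex, however, and PEI with plasmid doesn't produce it. Your mixture contains only plasmid, and the hairpin is made later, inside the cell. Your reference wells also receive the same delivery burden. Keep the empty-vector comparison, and attribute a reproducible fall to the hairpin insert.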